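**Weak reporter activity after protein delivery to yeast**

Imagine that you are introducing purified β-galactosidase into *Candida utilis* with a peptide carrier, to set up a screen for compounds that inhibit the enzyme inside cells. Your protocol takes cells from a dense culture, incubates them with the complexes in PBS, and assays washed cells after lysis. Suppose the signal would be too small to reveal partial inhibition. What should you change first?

**Check the buffer and culture age.** It is tempting to blame the wall and remove it. With Xfect as the carrier, however, the enzyme enters intact cells, and spheroplasts give much the same total activity. Using early-log cells in salt-free MES multiplies the total by roughly two and a half relative to the standard PBS procedure. Cells in MES pick up more protein. Neutralized charges and a looser wall during early growth are both conceivable contributors to the overall improvement. With another carrier, verify the gain by running your old conditions alongside.

**Correct the procedure.**

1. Start a fresh YPD culture and harvest while its OD600 is still under 1.
2. Wash the intact cells into 10 mM MES, pH 6.0, containing no salt, and adjust to 4 × 10⁷ cells per mL.
3. Combine 4 µg of enzyme per reaction with Xfect at the specified dose and volume. Leave it for 30 minutes at room temperature, along with a mixture that omits the carrier.
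4. Add each mixture to cells for 30–120 minutes at 20–37°C, keeping time and temperature constant between samples.
5. Wash with PBS. Some enzyme will still be attached outside, where even a compound that cannot enter cells could inhibit it.
6. Remove that enzyme with 1% trypsin in PBS for 5 minutes at 37°C. Wash, lyse and assay, comparing with the carrier-free sample.

The protected activity includes enzyme in endosomes and vacuoles. Confirm its location separately if the screen requires a cytosolic target.

**If the signal remains too low.** Spheroplasts may internalize more than the matching totals suggest, as intact cells could be carrying part of theirs on the wall. Transfect both preparations in the same osmotically supported buffer, trypsinize, and compare equal cell numbers. Unless that shows a clear internal gain from wall removal, build the screen on intact early-log cells in MES.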